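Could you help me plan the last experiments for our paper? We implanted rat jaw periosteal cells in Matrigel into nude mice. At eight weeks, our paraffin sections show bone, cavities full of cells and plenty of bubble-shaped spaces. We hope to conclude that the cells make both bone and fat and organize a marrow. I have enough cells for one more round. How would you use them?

Your fat claim is the most vulnerable, because residual Matrigel can still look like those bubbles at eight weeks. I would work in this order.

1. Test the existing sections for perilipin now. In the new round, reserve cryosections for Oil Red O, since wax embedding removes lipid. Give both assays an identically prepared adipose control.
2. Keep the claim only if the bubbles have perilipin borders and lipid staining agrees. If only the controls stain, describe non-adipocytic spaces that probably represent gel. That would leave adipogenic capacity under other conditions open.
3. Harvest at about one, four and eight weeks to separate marrow formation from inflammation. Neutrophil and macrophage infiltrates should recede, leaving sinusoids, megakaryocytes and mixed precursors comparable to native marrow.
4. Run fresh samples through flow cytometry for lineage-negative cells expressing Sca-1 and c-Kit. Collect many events, since late grafts may contain only around one per thousand. This supports "marrow-like," while niche function needs long-term reconstitution.
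5. Pair rat RT1a with osteopontin, and with perilipin if fat is confirmed, to establish donor origin. Use mouse-specific CD45 to identify host blood cells.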